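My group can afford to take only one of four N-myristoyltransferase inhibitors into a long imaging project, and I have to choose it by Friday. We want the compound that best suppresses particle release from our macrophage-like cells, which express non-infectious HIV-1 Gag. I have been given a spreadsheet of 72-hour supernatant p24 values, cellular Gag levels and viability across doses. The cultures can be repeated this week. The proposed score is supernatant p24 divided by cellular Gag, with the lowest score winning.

I should rank these compounds by pelleted Gag at tolerated doses and hold off on the choice until I have it. The proposed score could eliminate our best inhibitor. In Gag-expressing macrophage-like cells, blocking myristoylation can raise supernatant p24 about threefold while particle release becomes undetectable. Unassembled Gag apparently leaves in soluble form, and the ELISA counts it. With cellular Gag unchanged, an effective drug would then seem to triple budding, and an inactive one would beat it.

I cannot fix the spreadsheet with a correction factor. The threefold figure is a rough guide from one engineered line, and the soluble share may differ with compound and dose. I will repeat the cultures as follows.

1. For each compound, I will find doses that lower incorporation of a clickable myristate analog without lowering viability. I will space them closely, because doubling a tolerated dose can make it toxic, and dying cells release Gag.
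2. At 72 hours, I will clear the media at 3,000 g for 10 minutes and keep aliquots for total p24.
3. I will pellet the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. I will blot equal proportions of the pellets, and blot the lysates too.
4. I will express total, pelleted and cellular Gag as treated divided by matched vehicle.
5. I will choose the compound with the lowest pellet ratio among those that leave viability and cellular Gag steady. If several give no band, I will compare lower doses and favor the widest margin before toxicity.

Before trusting an empty pellet, I will spike that treated medium with vehicle medium and confirm that the band returns. The ELISA column will stay in my report as "total supernatant p24", and a high value there will not count against a compound.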